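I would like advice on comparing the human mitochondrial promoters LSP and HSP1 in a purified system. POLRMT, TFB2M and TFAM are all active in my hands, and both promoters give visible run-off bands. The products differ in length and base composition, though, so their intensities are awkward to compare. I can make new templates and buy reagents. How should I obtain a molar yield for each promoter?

Put a single label on each transcript by starting it with an end-labeled RNA primer. Signal then becomes independent of length and composition.

The crucial choice is to use the trinucleotide for +1 to +3, labeled on its 5′ phosphate. At LSP this is a homopolymer, but do not reject it on that account. It primes accurately and efficiently, and the same trimer works at HSP1. A dinucleotide slips, and it also picks up the +4 nucleotide prematurely to form an unproductive trimer. Supplying that +2 to +4 trimer directly works poorly too, however secure its different final base looks. Poor priming could then be mistaken for a weak promoter. This ranking is qualitative, rests on LSP and says nothing about longer primers, so include the checks below.

1. Build suitable templates. LSP needs about 50 bp upstream. For HSP1, keep about 115 bp upstream and at least 95 bp downstream, since trimming the downstream DNA can roughly halve apparent TFAM activation.
2. Run two single-nucleotide controls. The repeated nucleotide should produce no slippage ladder, and the +4 nucleotide should lengthen the primer by one.
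3. Exclude a dead end by confirming correctly sized run-offs on denaturing PAGE with all four unlabeled NTPs.
4. Combine roughly 100 nM template with 1 µM POLRMT and 1 µM TFB2M. Titrate primer to saturation, leaving it in excess over product.
5. Optimize TFAM for each promoter, because excess inhibits. On a short template carrying both, expect optima near 300 nM for LSP and 1 µM for HSP1.
6. Collect samples in the linear phase, generally 5–15 minutes, and keep unextended primer on the gel.
7. Calculate primed run-off as total primer concentration × run-off counts ÷ total lane counts, then divide by template concentration.

Activated LSP should give around 5–10 copies per template. HSP1 may give about one without TFAM, but that activity is disputed, so run your own TFAM-free control.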